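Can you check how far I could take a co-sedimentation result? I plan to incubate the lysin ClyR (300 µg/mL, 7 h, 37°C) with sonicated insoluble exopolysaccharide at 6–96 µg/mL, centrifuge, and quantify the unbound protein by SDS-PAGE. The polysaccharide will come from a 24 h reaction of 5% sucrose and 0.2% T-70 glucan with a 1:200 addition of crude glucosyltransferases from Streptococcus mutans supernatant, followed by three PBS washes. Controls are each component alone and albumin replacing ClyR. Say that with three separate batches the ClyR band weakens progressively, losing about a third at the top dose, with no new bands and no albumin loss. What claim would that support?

The obvious reading is that ClyR binds the insoluble polysaccharide and sediments with it. The ClyR-only control accounts for spontaneous precipitation, the absence of new bands argues against proteolysis, and unchanged albumin argues against general trapping.

Because the enzyme is crude, proteins surviving the washes could conceivably be what captures ClyR, but there would have to be a lot of them. Losing a third means that about 100 µg/mL of ClyR is removed by 96 µg/mL of material. Even a 5 mg/mL extract contributes only 25 µg/mL to a synthesis likely to yield glucan on the order of milligrams per millilitre. That leaves, roughly, a few µg/mL of protein at most in your top dose, which would have to capture tens of times its own mass. Carryover cannot plausibly explain that much depletion.

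The straightforward reading holds, and you can claim that ClyR binds insoluble S. mutans exopolysaccharide in vitro in a dose-dependent manner. Affinity, linkage preference and any role in living biofilms would be separate experiments.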